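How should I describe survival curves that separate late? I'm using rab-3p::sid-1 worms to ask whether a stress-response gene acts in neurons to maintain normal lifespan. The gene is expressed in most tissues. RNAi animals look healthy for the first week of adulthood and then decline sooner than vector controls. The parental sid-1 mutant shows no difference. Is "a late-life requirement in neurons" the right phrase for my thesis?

What stands out is that you are relying on rab-3 well past the first week of adulthood. This promoter can start expressing in the intestine, especially its posterior end, at about day 5. Your gene is broadly expressed, so you may be removing it from the gut for most of the assay. Late separation fits either tissue, and the parental mutant can't distinguish them because any leak travels with the transgene.

The most useful test is to cross in a fluorescent reporter expressed in both tissues, feed RNAi against it, and measure silencing on days 1, 5 and 10. Include unrescued and RNAi-competent worms, and correct for autofluorescence with nonfluorescent animals of matching age. Support this with promoter imaging and elt-2, bli-3 and unc-112 RNAi, although passing those can't exclude late silencing. The evidence for leakage is limited, and your line may differ.

Then target your gene using nhx-2p::rde-1 rescue. Similar early death leaves the gut as a sufficient explanation, while normal survival with confirmed knockdown favors neurons.

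Meanwhile, write that a neuronal requirement is possible but unproven.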